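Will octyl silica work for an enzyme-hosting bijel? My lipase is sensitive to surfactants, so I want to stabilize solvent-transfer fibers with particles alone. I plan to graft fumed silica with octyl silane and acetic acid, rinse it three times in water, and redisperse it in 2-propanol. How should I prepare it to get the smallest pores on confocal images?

Best answer: Measure the pH after rinsing. Dodecyl silica prepared that way remains near pH 3, and at 13% grafting, raising it to pH 8 before the alcohol shrinks pores about tenfold. My bet is that your octyl particles will benefit too, though their best pH may differ.

If the dispersion is acidic, keep one portion as washed and bring two others to pH 7 and pH 8 with 0.1 M NaOH. Transfer each into 2-propanol, make fibers and image from center to edge. Prepare your enzyme batch using whichever gives the finest core.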